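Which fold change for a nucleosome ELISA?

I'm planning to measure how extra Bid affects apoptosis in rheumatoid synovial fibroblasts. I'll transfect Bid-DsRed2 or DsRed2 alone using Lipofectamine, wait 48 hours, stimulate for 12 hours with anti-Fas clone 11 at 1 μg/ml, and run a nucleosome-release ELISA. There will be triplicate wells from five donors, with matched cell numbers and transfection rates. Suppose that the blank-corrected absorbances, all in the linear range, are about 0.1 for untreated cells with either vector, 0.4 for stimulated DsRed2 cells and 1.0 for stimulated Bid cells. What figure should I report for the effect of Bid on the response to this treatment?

The response to treatment is the signal that anti-Fas adds above the untreated level. Blank correction removes the assay background, but the remaining 0.1 represents nucleosome release that occurs without stimulation, so subtract it for each vector. The induced signal is 0.4 − 0.1 = 0.3 with DsRed2 alone and 1.0 − 0.1 = 0.9 with Bid-DsRed2. The ratio is 0.9/0.3 = 3.

Dividing 1.0 by 0.4 gives 2.5, which compares total signal in the stimulated wells, including spontaneous death. Dividing 1.0 by 0.1 gives 10, which is the effect of stimulation within the Bid cells, compared with fourfold in the controls. Neither figure compares the amounts of signal induced by the antibody.

You might wonder whether the antibody activates caspase-8 less efficiently than natural Fas ligand, leaving more room for amplification through Bid. That could affect extrapolation to Fas ligand in a joint. However, you are asking about the response to this treatment, and both groups receive the same antibody at the same dose, so it does not alter your figure.

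The comparison is otherwise straightforward. Both groups undergo transfection, cell numbers and transfection rates match, and the readings are in the linear range. The equal untreated values also indicate that extra Bid is not measurably raising apoptosis by itself.

Average the triplicates and calculate the baseline-subtracted ratio separately for each donor. Then give the geometric mean and a 95% confidence interval calculated from the five log ratios, since the donors are your independent replicates. Show the four underlying absorbances alongside it.

With these values, report that Bid overexpression increased anti-Fas-induced nucleosome release about threefold relative to the DsRed2 control.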